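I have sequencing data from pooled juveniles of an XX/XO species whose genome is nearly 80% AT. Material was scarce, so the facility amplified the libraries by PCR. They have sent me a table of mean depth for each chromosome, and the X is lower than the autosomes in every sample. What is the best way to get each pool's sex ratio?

First ask the facility to process replicate known-female samples exactly like your pools. Their X:autosome ratio is your baseline, b. For a pool with ratio R, the male fraction is 2(1 − R/b), given equal DNA per juvenile.

Assuming b = 1 can manufacture the whole male signal. Amplified Strongyloides ratti females can show only about two-thirds of the expected X depth, apparently because PCR penalises an X just two percentage points poorer in GC. Findings are sparse and inconsistent between labs, so rely on your controls to show whether your species is affected.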